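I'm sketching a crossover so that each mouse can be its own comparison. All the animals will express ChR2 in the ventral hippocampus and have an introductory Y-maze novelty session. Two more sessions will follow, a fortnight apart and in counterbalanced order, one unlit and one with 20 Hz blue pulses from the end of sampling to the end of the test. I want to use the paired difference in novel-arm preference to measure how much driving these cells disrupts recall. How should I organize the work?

My paired difference will contain everything that switching on the laser does, including whatever it does without an opsin. That matters, because tethered opsin-free males score at chance when this light runs through the delay and test of a repeat session. Probably the light is responsible, and less likely the retesting. I could therefore get a tidy drop in every mouse that has nothing to do with ChR2. Counterbalancing won't remove that, so I need opsin-free animals, first in a pilot and then in the crossover itself.

I'll give the pilot mice the same implants, tethers, introductory session and arm assignments. Then I'll run laser-on and laser-off groups side by side and swap them a fortnight later, so both positions in the sequence are covered. My score will be novel-arm time as a percentage of time in the two goal arms, tested against 50% for each condition.

If preference is clear both ways, I can use the schedule. If it is absent both ways, I'll look at the task, the tether and the repeated visits, then pilot again when it returns, since the light could still be a problem too. If it vanishes only with the laser on, light is implicated. My first attempt at a fix will be to cover the connector and implant. That should help only if visible light is the cause, so it needs a fresh pilot.

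For power, I'll use the lit pilot mice's margin over 50% as the preference available to lose, along with the variability of the paired differences. I won't import a baseline from sample-phase stimulation, which could credit me with a margin I don't have.

In the final analysis, I'll check controls against chance in each condition before comparing the on-off difference between groups. If everyone is at chance under light, I'll report a failed assay.

The crossover goes ahead only if lit, opsin-free mice clearly favor the novel arm. If they don't, I'll use separate groups with sample-phase light in a first session and study encoding.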